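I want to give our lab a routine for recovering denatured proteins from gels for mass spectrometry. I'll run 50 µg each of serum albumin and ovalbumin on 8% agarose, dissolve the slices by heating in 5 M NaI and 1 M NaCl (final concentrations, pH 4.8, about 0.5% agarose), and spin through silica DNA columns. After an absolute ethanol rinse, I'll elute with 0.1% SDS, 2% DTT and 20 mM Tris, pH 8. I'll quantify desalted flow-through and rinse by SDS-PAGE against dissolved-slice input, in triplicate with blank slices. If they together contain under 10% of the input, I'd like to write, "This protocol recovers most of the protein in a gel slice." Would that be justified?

Let's see what that measurement actually tells you. Under 10% in the flow-through and rinse means that over 90% of the input wasn't detected in those two liquids. Your sentence says that it reached the final tube, so I need to work out where else it could be.

Could it be in those liquids and escape detection? Going from 8% to 0.5% agarose is a sixteenfold dilution, so a 100 µl slice becomes 1.6 ml, and a tenth of your protein is only about 3 ng/µl. That is measurable with a sensitive stain, but desalting could lose some. Blank slices reveal background and won't show such losses, which would make binding look better than it is.

Suppose, though, that the numbers are accurate and the column really retains the protein. That seems plausible, since concentrated salt and a pH near both proteins' isoelectric points should favour adsorption or aggregation. Absolute ethanol then tends to keep protein insoluble, so a clean rinse is what I'd expect whether or not it can ever be released.

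Does the eluent settle it? At pH 8, both the silica and these proteins are negatively charged, SDS helps solubilise them, and DTT breaks disulfides. Those all work in your favour. But heated, ethanol-treated protein can be stubborn, and unfolded chains can grip silica at many points. There isn't much detergent either: 100 µl of 0.1% SDS contains 100 µg, while 50 µg of protein binds about 70 µg. I can't assume elution will be complete, and a column that releases everything would give exactly the same flow-through and rinse as one that releases nothing.

So no, that result wouldn't justify the sentence, although the missing measurement is easy because you will already have the eluate. Run it on the same gels against the dissolved-slice input, within the stain's linear range, and correct for volumes to get the fraction recovered. If that is clearly above half for both proteins across the triplicates, write, "This protocol recovered X% of serum albumin and Y% of ovalbumin from dissolved gel slices." Until then, you could say only that little protein was detected in the flow-through and rinse.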